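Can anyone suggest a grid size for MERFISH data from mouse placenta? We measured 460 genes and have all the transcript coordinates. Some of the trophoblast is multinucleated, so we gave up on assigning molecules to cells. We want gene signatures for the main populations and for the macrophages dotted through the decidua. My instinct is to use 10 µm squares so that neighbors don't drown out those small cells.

Try 40 µm with independent component analysis. It can pull a macrophage signature out of mixed squares, provided enough transcripts are present for the markers to rise and fall together. With a panel like yours, 10 µm squares can lose that covariation and leave you with many components representing one gene apiece.

The safe minimum for placenta is uncertain, so measure it. Make 10, 20, 30, 40, 60 and 90 µm grids, omitting squares below five transcripts. Feed all genes through sctransform and FastICA, requesting around 100 components. Make each one's strongest weight positive and filter for kurtosis greater than 3. Now z-score the gene loadings within each component and tally genes reaching |z| ≥ 3.

Chart how often that tally is one, and how often it is three or less, for each grid. Use a width well clear of the jump at the fine end that still separates the placental layers. Resist maximizing kurtosis, which rises even as signatures disintegrate. Finally, check that your macrophage component has multiple recognizable markers, and map its weights.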